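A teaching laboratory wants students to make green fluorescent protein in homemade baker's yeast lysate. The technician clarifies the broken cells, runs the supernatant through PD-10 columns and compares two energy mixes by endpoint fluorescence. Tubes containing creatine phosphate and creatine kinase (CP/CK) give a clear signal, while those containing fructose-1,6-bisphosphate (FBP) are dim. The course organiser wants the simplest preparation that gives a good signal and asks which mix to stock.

**Question 1. Do the dim tubes justify dropping FBP?**

No. They describe FBP only in gel-filtered lysate. CP/CK is self-contained, while FBP depends on native glycolysis, which probably loses necessary small molecules on the column. With Pichia, omitting filtration can reverse the ranking and leave FBP about twofold ahead. Support for that figure is limited, and no advantage is established for baker's yeast, so the technician should compare the sources again in unfiltered lysate.

**Question 2. How should that comparison be made, and could adding cofactors replace it?**

Adding NAD and phosphate back does not seem sufficient, and the missing components are unknown. New lysate is needed.

Suspend each gram of washed cells in 1 mL of 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. Begin with two cold 15-second beating cycles using 0.5 mm zirconia beads. Centrifuge for five minutes at 1,500 g and ten at 8,000 g. Keep part of the supernatant off the column and filter the rest. Give each portion each source at 20 mM, using 35% lysate, the same fluorescent reporter and matching no-template controls.

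**Question 3. How is the final recipe chosen?**

First, test 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate in crude lysate, running all eight present-or-absent combinations in triplicate. Discard unhelpful additives, remembering that NAD can depress yield.

Next, vary FBP, magnesium, buffer, nucleotides and potassium in a central composite design, fitting squared and pairwise terms because several of these interact. A useful starting point is 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates and 0.1 mM amino acids. Optimise CP/CK separately for fairness.

Finally, examine lack of fit and predicted R², and confirm with fresh lysates. Stock FBP if it performs at least as well in crude lysate as CP/CK does at its best.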